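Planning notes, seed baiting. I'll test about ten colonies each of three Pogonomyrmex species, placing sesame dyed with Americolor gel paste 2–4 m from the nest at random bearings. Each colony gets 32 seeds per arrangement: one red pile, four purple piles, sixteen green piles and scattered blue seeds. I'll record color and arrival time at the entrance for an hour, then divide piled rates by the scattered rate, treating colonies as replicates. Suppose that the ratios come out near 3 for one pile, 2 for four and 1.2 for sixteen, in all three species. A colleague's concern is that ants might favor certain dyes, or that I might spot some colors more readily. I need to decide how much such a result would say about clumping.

Dyed-seed baiting assumes that ants carry seeds intact, accept the colors similarly and leave the marks visible. Pogonomyrmex fit well: they are seed harvesters carrying exposed loads over open ground, and every bait is the same sesame with a little food coloring.

Color is tied to arrangement, though, so could preference explain my result? Red would need a threefold advantage over blue, with purple and green falling in pile-size order, in all three species. A forager finding an oily seed usually takes it, so I would expect much smaller dye effects. Returning to a rewarding patch or recruiting nestmates predicts that order directly.

Could I be overlooking colors? I would have to miss about two-thirds of the blue seeds while seeing every red one, which is implausible when watching the entrance closely. Exhausting a 32-seed pile is more plausible, but that would shrink its hourly advantage.

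I would read the result as good evidence that clumping speeds collection, roughly threefold for one pile and twofold for four, while 1.2 may be indistinguishable from scattered seed. Rotating colors among colonies would cheaply answer my colleague, but I expect the same pattern.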